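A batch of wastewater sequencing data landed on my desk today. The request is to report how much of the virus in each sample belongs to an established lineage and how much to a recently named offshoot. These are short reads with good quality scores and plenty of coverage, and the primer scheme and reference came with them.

Most people would fit one barcode per lineage and trust a narrow bootstrap interval. But actual genomes stray from their lineage's root, sometimes sharing a neighbor's mutations, so I could get a precise but wrong split at any depth. I need to fit the genomes themselves. I will have WEPP place the reads on a complete mutation-annotated tree for these dates, pick supported haplotypes and estimate their shares. Then I will sum by lineage, pooling groups whose haplotypes cannot be told apart. My test mixtures will use real genomes, because lineage roots would hide the problem.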